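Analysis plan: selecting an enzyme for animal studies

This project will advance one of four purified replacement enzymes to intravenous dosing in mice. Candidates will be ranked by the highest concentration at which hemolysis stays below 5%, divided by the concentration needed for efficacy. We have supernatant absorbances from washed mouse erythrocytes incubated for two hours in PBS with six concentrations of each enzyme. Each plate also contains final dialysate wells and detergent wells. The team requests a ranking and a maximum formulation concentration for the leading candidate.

Background lysis of washed erythrocytes can be higher in protein-free wells than in wells containing protein. Dialysate lacks this protection, so subtracting it can understate hemolysis. A gap of only a few percent of full lysis could move a failing concentration below our cutoff, inflating the formulation limit and possibly changing the ranking.

Selection will therefore wait for repeat plates that include bovine serum albumin (BSA) in dialysate at each enzyme molarity. Mass-matched wells will be added where molecular weights differ greatly, and time-zero samples will show how much background develops.

We will compute percent hemolysis from absorbance as 100 × (A_enzyme − A_BSA) / (A_detergent − A_BSA). These values alone will determine each candidate's highest passing concentration and its ratio to the effective concentration. No candidate will pass merely because it equals dialysate.

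Since no typical error is established, the dialysate-to-BSA gap will be reported for every plate. Any small excess that changes the selection will require a dose response and comparison with a second inert protein, because weaker protection can resemble lysis.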